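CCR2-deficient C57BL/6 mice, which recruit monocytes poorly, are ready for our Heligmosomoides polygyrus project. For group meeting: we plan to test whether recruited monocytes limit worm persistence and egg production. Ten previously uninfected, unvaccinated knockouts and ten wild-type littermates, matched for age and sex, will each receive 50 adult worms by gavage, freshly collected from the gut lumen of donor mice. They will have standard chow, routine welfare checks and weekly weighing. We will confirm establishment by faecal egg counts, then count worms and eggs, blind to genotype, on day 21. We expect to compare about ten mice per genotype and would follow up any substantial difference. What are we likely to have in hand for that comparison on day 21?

Let's start with whether the worms will get there, since the usual infection uses larvae. Adults have to survive the stomach, but they live just beyond it in the duodenum, and freshly collected H. polygyrus adults can re-establish after gavage. I'd expect some losses from the 50, though your faecal counts will reveal any failed transfers.

Would they still be there three weeks later? These are naive C57BL/6 mice, which clear this parasite slowly, and the adults live for months and suppress the responses that expel them. So I wouldn't expect empty intestines in both groups. The females are already mature, so there's no wait for egg production either. Chance differences in the sex ratio will add noise, but with 50 worms that means roughly 25 females, give or take four, with no bias towards either genotype.

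Could we lose the knockouts? Poor monocyte recruitment matters when bacteria cross a damaged gut wall, but this is a modest burden, the worms don't multiply in the host, and there are no larvae burrowing into the tissue. Your welfare checks and weighing fit that level of risk.

That missing tissue phase does make me pause, because it's where macrophages surround developing larvae. You won't be testing that part of immunity. But you're asking about persistence and egg production, and adults still feed on the mucosa and experience its responses. Giving both genotypes worms raised in donors actually separates those effects from differences in larval development. The genotypes may turn out similar, and ten per group could miss a subtle effect, but you're only planning to pursue a substantial one.

So on day 21 I'd expect you to have about ten mice per genotype, most or all carrying countable adults and shedding eggs, with burdens below 50 and some scatter. That should give you a usable comparison of adult persistence and egg output with and without CCR2. I'd go ahead as planned.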